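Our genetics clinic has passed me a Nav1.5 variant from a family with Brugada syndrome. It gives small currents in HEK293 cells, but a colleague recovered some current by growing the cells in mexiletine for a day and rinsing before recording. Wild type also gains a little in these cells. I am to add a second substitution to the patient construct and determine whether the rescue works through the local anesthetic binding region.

What stands out is that the drug is present during culture and gone during recording. That suggests a chaperone-like action, so I cannot choose my residue from acute block. Mexiletine still boosts F1760A current after prolonged exposure, but fails to boost Y1767A. Continued rescue of a variant carrying F1760A would therefore tell me little about the region.

I will add Y1767A first, and run four constructs: wild type, Y1767A, the patient variant and the double mutant. Each transfection gets split into 100 µM mexiletine and vehicle for 24 hours. After rinsing, I will record in about 15 mM sodium, holding near −140 mV and verifying full availability.

My readout is treated over vehicle peak density. I will test whether Y1767A pulls that ratio toward one using the construct-by-treatment interaction, with cells nested in transfections.

The supporting evidence is sparse, and this variant may behave differently. Two substitutions might also ruin folding, so I need measurable baseline current, gating curves and surface staining before reading lost rescue as support for binding.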